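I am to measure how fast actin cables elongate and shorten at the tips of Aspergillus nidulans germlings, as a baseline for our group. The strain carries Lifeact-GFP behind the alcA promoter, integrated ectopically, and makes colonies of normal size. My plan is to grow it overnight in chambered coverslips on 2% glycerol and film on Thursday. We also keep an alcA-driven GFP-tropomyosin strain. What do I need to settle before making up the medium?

The carbon source has to change. Glycerol only derepresses alcA, but that can already make enough Lifeact to stabilize cables, lengthening them and slowing them about sixfold. Normal colonies don't rule this out.

I'll grow the germlings overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose. Although threonine is an inducer, the mixture gives lower expression than glycerol. It largely restores dynamics in SNT95, though my strain's best glucose level may differ. I must measure the glucose carefully, because omitting it causes swollen tips and extra branches, and 0.1% leaves barely any signal. I expect visible cables with less than a tenth of the tip fluorescence.

I'll take a frame every 100–200 ms for 30–60 s and measure only cables in focus. The separate tropomyosin strain is my benchmark, grown on 2% glycerol because it shows no clear cables in the mixture.

Since a baseline needs absolute rates, I'll also compare glycerol with threonine at a few glucose levels around 0.01%. If dimmer cables are faster and shorter, I'll use the dimmest trackable condition.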